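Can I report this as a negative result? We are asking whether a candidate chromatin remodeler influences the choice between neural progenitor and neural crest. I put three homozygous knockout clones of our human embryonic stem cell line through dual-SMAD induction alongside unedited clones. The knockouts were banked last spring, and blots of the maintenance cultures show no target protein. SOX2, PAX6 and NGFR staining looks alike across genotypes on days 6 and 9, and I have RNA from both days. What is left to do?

A hasty report would claim that the remodeler has no role in neural development, which goes beyond what you measured. The narrower reading, that it is dispensable for this fate choice in your cultures, is sound if the routine analysis agrees.

Negative results in this assay can mislead when a degrader is first added with the induction medium. The protein, or the chromatin state it maintained, may then persist through the first hours of the decision, so depletion has to start earlier. Your clones lacked the protein long before they met the inducing signal. There is no earlier start to test, and you can compare genotypes as usual.

1. Check your records to confirm that knockout and control clones entered induction at similar density, with comparable OCT4 and NANOG.
2. Gate live single cells, set thresholds from staining controls, and apply the same gates to every genotype within a run.
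3. Count SOX2/PAX6 double-positive cells, double-negative cells, and NGFR-positive cells within the double-negative gate. Crest can be a small minority that an average PAX6 signal would conceal.
4. Run PAX3 and MSX1 qPCR on the stored RNA, since dorsal transcripts can shift without a crest population appearing.
5. Plot each clone separately across independent inductions, and report the difference between genotypes with a confidence interval. Do not count individual cells or duplicate wells as biological replicates.

If those intervals exclude a change large enough to matter, write that loss of the remodeler did not detectably alter these fates through day 9 in this line and protocol. Include the ordinary caveat that stable knockouts can adapt to the loss of a gene. You do not need to redesign the experiment.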